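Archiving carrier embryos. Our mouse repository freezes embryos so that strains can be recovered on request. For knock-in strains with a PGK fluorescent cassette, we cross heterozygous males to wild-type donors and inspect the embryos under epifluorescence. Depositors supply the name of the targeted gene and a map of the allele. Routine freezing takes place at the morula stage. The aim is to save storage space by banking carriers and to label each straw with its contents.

1. Look up when the targeted gene becomes strongly transcribed by the embryo, discounting maternal stores and trace expression. Use this as the provisional reporter onset, because PGK cassettes can follow their host. Expect signal from roughly eight cells at Pou5f1, but only in blastocysts at Sox2.

2. Predict the fluorescent share on freezing day as 0.5 × d, with d being the detectable fraction of carriers. Start with zero before onset and one afterwards. This shows whether screening can work for that strain.

3. Select morulae only for early loci. Discarding dark morulae from a Sox2 strain could throw away nearly every carrier.

4. Freeze late-locus strains unsorted and label them as about half carriers. They can be screened after thawing and culture, near embryonic day 4.5 for Sox2.

5. Validate each strain before discarding anything by following sample embryos beside noncarriers and genotyping them. Support for this rule is limited to two loci, and it is not established for CAG promoters, safe-harbour insertions or random transgenes.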